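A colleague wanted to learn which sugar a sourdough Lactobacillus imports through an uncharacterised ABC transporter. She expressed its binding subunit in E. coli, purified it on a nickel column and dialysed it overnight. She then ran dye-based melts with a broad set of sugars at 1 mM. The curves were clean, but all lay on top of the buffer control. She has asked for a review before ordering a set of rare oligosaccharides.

Buying more sugars is the natural response, but the ones already tested have not been excluded. Binding proteins can come through purification holding a metabolite from the host or medium. One overnight dialysis may leave it there, because released molecules are recaptured before they escape. Such a preparation can ignore its true ligand at millimolar concentration, then shift by roughly 10 °C once stripped.

She should postpone the order, dialyse against four successive changes of vigorously stirred buffer, and rerun the original sugars at 1–2 mM with 20–40 µM protein. Equilibrium reasoning says excess sugar ought to stabilise even occupied protein, but that prediction is not dependable enough to justify skipping this.

If the repeat is flat, she should unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and screen again. New compounds come after that. Any shift of about 2 °C or more deserves calorimetry.

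How often retained ligand explains a blank plate is unknown. A lower baseline melting temperature after dialysis would support it here.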